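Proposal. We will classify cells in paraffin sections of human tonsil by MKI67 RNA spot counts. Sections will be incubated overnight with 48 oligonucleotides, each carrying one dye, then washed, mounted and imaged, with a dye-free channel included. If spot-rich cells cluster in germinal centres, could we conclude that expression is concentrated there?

Review. Autofluorescence is the obvious objection, but the dye-free channel lets the applicants exclude cells that glow unaided.

I also paused over the long incubation ahead of a spot count. A reagent that builds its own signal can, given time and a surplus, produce spots without a target. Overnight hybridization chain reaction at 60 nM per hairpin can inflate positive calls in such sections, probably because spare hairpins stick or polymerize unprompted, which is why 6 nM is worth trying in that method.

Here, however, nothing amplifies. A stray oligonucleotide contributes one dye however long it sits, whereas a countable spot needs many gathered together. With the ordinary specificity controls, the clustering would support the conclusion. The applicants should proceed at their usual probe concentration.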